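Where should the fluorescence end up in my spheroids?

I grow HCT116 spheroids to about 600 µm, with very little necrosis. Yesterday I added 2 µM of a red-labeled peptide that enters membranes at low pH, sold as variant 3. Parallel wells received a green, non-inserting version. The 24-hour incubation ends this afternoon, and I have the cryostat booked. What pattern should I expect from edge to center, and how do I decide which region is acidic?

Best answer: Expect the center to be much brighter than the edge. Your probe is a pH-low insertion peptide (pHLIP). Because it binds membranes, you might predict that it stalls in the outer layers and fades inward. After a full day, that prediction is backward. The likely explanation is that inserted peptide stays put, so even partial insertion in the acidic core adds up to a strong signal.

Look for three zones. The outer 50 µm should be moderately bright with both peptides, which suggests adsorption. A trough follows at roughly 50-100 µm, where there is probably less adsorption and too little acid for much insertion. Beyond it lies the bright core, labeled only by the active peptide.

1. Finish incubating the spheroids intact. Yours are suitable because they exceed roughly 500 µm and have little necrosis to disturb labeling.
2. Wash both sets and fix them in 4% paraformaldehyde.
3. Cut 5 µm cryosections through the equator, since a glancing cut can miss the core.
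4. Subtract background and plot intensity against depth in 20 µm bins.
5. Allow for the two dyes. One reasonable correction is S(d) = P(d) − K(d) × P(rim)/K(rim), where P is probe intensity, K is intensity of the non-inserting control, K-pHLIP, and d is depth.
6. Find your own trough, and call the tissue beyond it acidic wherever the probe rises and the control does not.

If you later want those cells, label the same spheroids with both peptides, dissociate them unfixed, compensate for spectral overlap, and sort probe-positive, control-negative cells for comparison with probe-negative ones.

This pattern is known from just one colorectal line and may fail with short incubations, other variants, or small or necrotic spheroids. If your core is dim, vary time to test delivery and size to test acidification. Actual pH values need independent calibration.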